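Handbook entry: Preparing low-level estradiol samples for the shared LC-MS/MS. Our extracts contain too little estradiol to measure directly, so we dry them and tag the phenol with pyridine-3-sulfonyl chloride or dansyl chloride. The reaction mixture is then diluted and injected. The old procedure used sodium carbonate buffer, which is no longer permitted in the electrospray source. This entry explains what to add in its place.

Both tags are sulfonyl chlorides, and that decides the base.

1. Use quinuclidine free base in acetonitrile, because it should equal carbonate's yield. The familiar catalyst 4-dimethylaminopyridine (DMAP) suits the aryl fluoride MPDNP-F, but expect it to sacrifice over half the pyridine-3-sulfonyl product or about a third of the dansyl product.
2. Add enough to neutralize the released HCl, plus another equivalent for a hydrochloride reagent, because acid consumes base.
3. Check absolute peak areas against a carbonate reaction, using equal estradiol and identical desalting, because the supporting evidence is limited.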